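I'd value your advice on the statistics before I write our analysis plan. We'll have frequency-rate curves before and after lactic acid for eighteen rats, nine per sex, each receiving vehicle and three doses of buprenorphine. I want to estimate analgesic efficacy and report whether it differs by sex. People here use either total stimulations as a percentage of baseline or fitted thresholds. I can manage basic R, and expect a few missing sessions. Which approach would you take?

I'd use total stimulations as a percentage of the same day's predrug baseline, analysed with a linear mixed model. Acid can flatten curves until thresholds are impossible to estimate, so you would lose the sessions with the largest effects. Thresholds and maximal rates make good secondary measures for separating sensitivity to stimulation from changes in response capacity.

With one row per rat per session, load lmerTest and fit lmer(pct ~ dose * sex + session + (1 | rat), data = d). Make dose and session factors, and counterbalance dose order within each sex. The model retains rats with missing sessions without imputation, provided the gaps are unrelated to the unseen result. Record why each is missing, and keep sessions where a rat stopped responding as real zeros.

For efficacy, use emmeans to compare each dose with vehicle, averaged over sex, with Dunnett adjustment. Report differences in percentage points with 95% confidence intervals. Avoid calculating percent reversal for each rat, since a small acid effect makes that ratio unstable, and don't rely on an ED50 from three doses.

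For sex, test the dose by sex interaction and report the male versus female difference in each drug effect with its interval. Significance in only one sex doesn't establish a difference. Nine per sex gives 80% power only for differences of about 1.4 standard deviations, so I'd make this a secondary aim and avoid reading a null result as equivalence.

The same acid concentration can depress females more than males despite similar baselines, mimicking a sex difference in efficacy. This doesn't hold everywhere, so pilot ascending concentrations in each sex and match partial drops in maximal rate. If the chosen concentrations differ, sex is confounded with concentration, so analyse the sexes separately and report efficacy alongside concentration. Require a return to the original baseline before each test, since daily percentages hide lasting depression.

If you can, add buprenorphine sessions without acid, including a vehicle control. Opioids can raise or lower ICSS themselves, and these sessions let you test whether the effect is specific to acid by adding acid and its interactions to the model.

Prespecify exclusions and residual checks, plus a sensitivity analysis of raw totals with baseline as a covariate, which is the better model if baselines differ much by sex. Running your script on simulated data now will expose problems while the plan can still change.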